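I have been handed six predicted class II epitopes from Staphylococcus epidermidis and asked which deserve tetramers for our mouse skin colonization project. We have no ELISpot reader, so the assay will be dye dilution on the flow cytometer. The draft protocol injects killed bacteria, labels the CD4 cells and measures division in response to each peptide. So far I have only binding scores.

Changing instruments won't make rare cells common. Bacterial priming probably scatters the response over many epitopes, so the few cells recognizing my peptide could disappear among background divisions. I should expand them with peptide first and put the bacteria in the culture.

I'll give each group one peptide, 100 µg subcutaneously with 25 µg LPS in incomplete Freund's adjuvant, and keep an adjuvant-only group. On day 12, I'll label CD4 cells from draining nodes and spleen and add irradiated naive splenocytes. Separate cultures get peptide, whole killed bacteria, medium, irrelevant peptide or ConA.

After subtracting medium background, division must exceed that of adjuvant-only cells with both peptide and bacteria. The bacterial culture matters most, because free peptide bypasses processing.

Support for this design is narrow and comes from ELISpot, so I'll pilot culture length and bacterial dose against the controls. Then I'll order two passing candidates as tetramers and enrich binders from skin-draining nodes, looking for more CD44-high CD4 cells after colonization than after sham treatment, with little CD8 staining.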